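A parasitologist would assume that expression lost on switching off a TetR fusion belongs to the attached activating domain. I read that TetR, the DNA-binding part, can drive expression unaided, though nobody knows how. The proper baseline is TetR alone.

The fly clock story feels related. Overexpressing an enzyme shifts day and night activity, but unrelated proteins can too, possibly by taxing protein maintenance. Flies expressing nothing extra make the enzyme look special.

My takeaway is to disable only the feature under test and preserve everything else.

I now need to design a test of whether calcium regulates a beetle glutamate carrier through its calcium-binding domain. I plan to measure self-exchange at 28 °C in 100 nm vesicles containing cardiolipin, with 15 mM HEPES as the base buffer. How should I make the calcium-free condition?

Simply chelating would be like removing the whole fusion: I'd lose the lipids' counter-ions along with the signal. For citrin in low salt, that can eliminate transport, apparently through membrane destabilisation. I suspect my carrier could also look falsely calcium-dependent.

Magnesium will be my unrelated protein, except that it belongs in both conditions. I'll reconstitute with 5 mM EGTA and about 3 mM MgCl₂, then keep about 1.5 mM free magnesium throughout the assays, avoiding EDTA, which binds it strongly. The carrier minus its sensor will be my TetR alone. I'll claim regulation only if calcium stimulates the full protein and leaves that construct unchanged.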